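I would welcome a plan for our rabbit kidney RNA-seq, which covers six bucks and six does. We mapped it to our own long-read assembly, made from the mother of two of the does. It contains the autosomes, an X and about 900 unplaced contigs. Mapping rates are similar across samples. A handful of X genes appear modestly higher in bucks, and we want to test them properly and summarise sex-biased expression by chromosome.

Run a standard differential expression analysis and use the chromosome assignments you already have.

Apparently male-biased X genes can really be Y genes when a reference was assembled from a male and pieces of his Y were joined to other chromosomes. That situation calls for checking DNA depth in each sex along the genome. Your reference animal was a mother, however, so her DNA supplied no Y sequence to be misfiled. There is no reason to commission DNA sequencing to look for it.

1. Count reads per gene, and retain genes adequately expressed in at least six samples.
2. Normalise library sizes and inspect a principal component plot for outliers and batch effects.
3. Fit sex as the effect of interest, accounting for batch and litter where the design allows.
4. Control the false discovery rate at 5%, and report fold changes with their uncertainty.
5. Summarise the X and autosomes separately, listing unplaced genes on their own.

If your handful of genes passes these tests, report them as male-biased X genes in kidney.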